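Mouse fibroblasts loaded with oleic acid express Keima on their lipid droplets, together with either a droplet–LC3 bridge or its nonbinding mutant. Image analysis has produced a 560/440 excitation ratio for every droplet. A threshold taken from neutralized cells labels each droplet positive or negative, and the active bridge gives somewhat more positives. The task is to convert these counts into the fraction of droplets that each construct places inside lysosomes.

Positive droplets come from two populations. Let f be the fraction inside lysosomes, s their chance of scoring positive, and b that chance for free droplets. The observed positive fraction is

p = fs + (1 − f)b,

so f = (p − b)/(s − b).

Reading p as delivery assumes that s is near one and b near zero. Yet forced lipid uptake can impair lysosomal acidification, so s may fall precisely when f rises, shrinking the apparent induction. A pH 4.5 standard cannot supply s, because it overrides the lysosomes' real pH.

How far s falls has not been established, so measure it for each construct. Using tagged LAMP1 and a separate lipid stain, classify droplets as enclosed or free in three dimensions. Their positive fractions give s and b. As s − b approaches zero, the estimate becomes unstable, and enclosure counts should replace it.

Finally, f includes only droplets still present. Test for exocytosis through surface LAMP1 and triglyceride in cells and serum-free medium at about six hours. With export, f understates cumulative delivery.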